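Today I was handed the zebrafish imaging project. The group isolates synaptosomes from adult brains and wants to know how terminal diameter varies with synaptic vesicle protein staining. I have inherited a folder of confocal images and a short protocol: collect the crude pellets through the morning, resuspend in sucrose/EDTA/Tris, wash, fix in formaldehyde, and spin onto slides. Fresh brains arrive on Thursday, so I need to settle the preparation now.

Two stuck terminals would look like one large, bright terminal, producing exactly the relationship I am looking for. Formaldehyde causes such clumping in suspension, and shortening, chilling and quenching the fixation will not prevent it. A size cutoff could discard real large terminals.

I will switch to the crosslinker EGS, whose leftover reactive groups can be permanently quenched. Tris would consume it, so I need ice-cold PBS. After one pass through a 27-gauge needle, I will add fresh 100 mM EGS in dry DMSO at 1:50, giving 2 mM. Ten minutes later comes 50 mM glycine, pH 7.0, for 30 minutes at 4°C. The particles' negative charge should then attach them to polylysine glass within an hour, unaided.

Those waiting pellets must go too, since packing and delay aggregate unfixed material.

The evidence is qualitative and from mouse cortex, so I need to verify this in fish. I will test the antibodies, compare sizes against equally dense unfixed material, choose a sparse loading, and mix separately dyed aliquots before processing to reveal aggregates.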